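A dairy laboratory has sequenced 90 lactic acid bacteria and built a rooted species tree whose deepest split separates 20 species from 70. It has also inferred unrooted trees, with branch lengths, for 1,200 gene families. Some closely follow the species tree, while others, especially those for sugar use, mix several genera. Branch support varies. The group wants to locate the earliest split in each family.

**1. What should be computed first, and why?**

Root all the trees by minimal ancestor deviation (MAD). For a candidate root, take each pair of leaves i and j, find their common ancestor a, and calculate 2d(a,i)/d(i,j) − 1, with d denoting path length. Choose the root giving the smallest root mean square. Then reconcile each rooted tree with the species tree and count transfers per leaf.

Simply taking the cheapest duplication-transfer-loss (DTL) root everywhere falls short. Tree error displaces such roots, and heavy transfer drives them toward the tips until they are little better than guesses. MAD is largely insensitive to both, although it worsens as lineages depart from a molecular clock.

**2. Which root should each family finally receive?**

Use DTL parsimony up to about 0.05 transfers per leaf, or 0.1 if the tree is nearly free of error. Set loss to 1, duplication to 2 and transfer to 5. This roots better than the default transfer cost of 3, and frequent transfer is no reason to lower it. Above the threshold, retain MAD, because even tuned parsimony does worse.

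Thus an 80-leaf family with three transfers would take the DTL root, while one with 24 would keep MAD. The cutoffs are rough, since counts depend on costs and tree quality. Transfer costs above 5 are untested, and better roots need not mean better event counts.

**3. How can the group check the outcome?**

For each widely distributed family, divide the number of leaves in the smaller root clade by the number in the larger. Taken together, these balances should resemble the species tree's 20/70, or about 0.29, provided transfers seldom cross that split. Values clustered near zero suggest tipward roots, though agreement is only indirect evidence of accuracy. A reconciliation score a few percent above the minimum is no reason to discard a MAD root.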